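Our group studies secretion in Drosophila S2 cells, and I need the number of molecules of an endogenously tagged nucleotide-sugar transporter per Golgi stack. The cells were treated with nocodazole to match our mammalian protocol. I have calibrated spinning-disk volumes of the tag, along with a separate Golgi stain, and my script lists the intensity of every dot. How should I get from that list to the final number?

Add a length column before averaging anything. Insect Golgi stacks can occur in pairs, and you cannot count on nocodazole to separate them. If half your dots were pairs, as can happen in endothelial cells, the per-dot mean would exceed the per-stack amount by about 50%.

Define dots using the independent stain, leaving joined neighbors as one, and take their long axes from deconvolved images. Obtain a single-stack length, preferably by electron microscopy of your S2 cells. The endothelial figure of 0.6 μm is only a provisional guide. Divide each dot's length by this unit and round to the nearest whole number, with a minimum of one. Add those numbers to get the cell's stack total, then divide the background-corrected transporter molecules in those dots by that total.

The evidence varies from lab to lab, so report the paired fraction you actually find and resolve a sample of long dots to see whether they really are two stacks. Also test whether your result matches singles alone and survives modest changes in threshold and unit length.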